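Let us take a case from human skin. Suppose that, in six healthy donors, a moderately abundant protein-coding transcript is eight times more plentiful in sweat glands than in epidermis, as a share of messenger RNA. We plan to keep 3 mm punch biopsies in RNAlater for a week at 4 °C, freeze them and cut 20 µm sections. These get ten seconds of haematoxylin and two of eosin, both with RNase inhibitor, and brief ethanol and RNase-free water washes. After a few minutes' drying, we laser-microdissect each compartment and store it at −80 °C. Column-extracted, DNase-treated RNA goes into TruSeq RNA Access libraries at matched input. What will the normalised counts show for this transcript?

The expected result depends on whether processing changes this transcript's share of the library differently in the two compartments. Differences in total RNA yield are largely removed by matching input and normalising for depth.

The main risk is degradation. RNAlater suppresses RNases without permanently destroying them, so they can recover when aqueous stains and washes remove the salt, and glands and epidermis need not suffer equally. However, a week at 4 °C is within normal use for a small biopsy, the staining is very short and includes inhibitor, and drying slows further damage. RNA Access also uses random priming and capture of coding sequences, so it tolerates fragmented RNA well. Erasing an eightfold difference would require severe, selective loss of this transcript in one compartment, whereas moderate general fragmentation is much more likely. Differences in capture efficiency between genes mostly cancel when the same transcript is compared across samples.

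A second risk is impure dissection, since RNAlater can make cryosectioning awkward and gland coils are interwoven with stroma. Both targets are nevertheless easy to recognise with this stain, and they lie well apart. Even if roughly a fifth of the gland sample's messenger RNA came from neighbouring cells lacking the transcript, the ratio would only fall to about 6.4.

The normalised counts should therefore show clear enrichment in sweat glands, at roughly eight times the epidermal level, or a log2 fold change near 3. Individual donors will scatter around that value, and the normalisation method or a little stromal carryover may shift it modestly, but the direction and approximate size should be preserved.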